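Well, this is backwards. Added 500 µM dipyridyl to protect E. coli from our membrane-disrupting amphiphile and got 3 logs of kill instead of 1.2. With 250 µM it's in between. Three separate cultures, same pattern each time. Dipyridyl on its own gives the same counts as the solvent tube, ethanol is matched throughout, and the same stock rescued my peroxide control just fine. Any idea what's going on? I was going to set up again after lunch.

This looks like real synergy. Dipyridyl that is harmless alone and rescues other stresses can increase radical signal, DNA damage and killing with a membrane-active compound. With others it protects, so check what it does to radicals with yours. The mechanism is unsettled, but I'd consider three possibilities:

- Chelation may worsen an iron shortage in damaged cells. If so, supplying iron should remove the extra kill.
- Dipyridyl is a lipophilic aromatic, so it may add to membrane disruption or change how the amphiphile aggregates. In that case, the nonchelating isomer 4,4′-dipyridyl should do much the same.
- Injured cells may be dying after sampling because of carryover. This is only likely if you're counting barely diluted samples, and the giveaway is counts that don't scale with dilution. Washing before plating should fix it.

After lunch, I'd run these with and without amphiphile, keeping ethanol matched:

- Repeat 0, 250 and 500 µM dipyridyl. Alongside counts, measure radicals with hydroxyphenyl fluorescein (HPF, 5 µM) by flow cytometry, including no-dye controls.
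- Premix 500 µM dipyridyl with about 170 µM fresh ferrous sulfate. It will turn red, as three dipyridyls bind each iron.
- Include the same amount of iron alone, since it can change killing by itself.
- Add 500 µM 4,4′-dipyridyl, if you have it.

Sample at time zero, 10 minutes and your usual endpoint, and plate the dipyridyl plus amphiphile tube both washed and unwashed. Extra killing within minutes favours a direct membrane effect, while a gap that opens later favours iron depletion. Iron reversal alone won't settle it, because the complex is also charged and partitions differently. The convincing pattern for chelation is reversal by iron plus an inactive isomer. If you lack the isomer, try deferoxamine as an unrelated chelator, but avoid EDTA, which permeabilises the outer membrane itself.

For your original question, this neither supports nor excludes Fenton chemistry. If HPF stays high or rises with dipyridyl, you haven't shown radical suppression and the test is inconclusive. HPF isn't perfectly specific, so either way, compare aerobic and anaerobic killing and HPF without chelator. Use anaerobic starters and oxygen-purged medium, and confirm that an obligate aerobe can't grow. Undiminished killing means reactive oxygen isn't required, though it may still contribute in air.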